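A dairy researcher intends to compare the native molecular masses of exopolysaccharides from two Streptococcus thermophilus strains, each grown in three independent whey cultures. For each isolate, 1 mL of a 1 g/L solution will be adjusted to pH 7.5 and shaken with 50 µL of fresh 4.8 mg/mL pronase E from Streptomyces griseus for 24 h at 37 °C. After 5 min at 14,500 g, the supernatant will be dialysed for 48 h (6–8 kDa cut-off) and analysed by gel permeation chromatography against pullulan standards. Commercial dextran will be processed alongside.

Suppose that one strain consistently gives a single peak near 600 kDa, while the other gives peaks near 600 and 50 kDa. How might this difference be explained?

A second peak could be a second polysaccharide population, material introduced during preparation, or a fragment of the larger polymer.

Pronase itself deserves consideration because each sample receives 0.24 mg per milligram of isolate. Its proteases are tens of kilodaltons in size, and whatever survives self-digestion would remain after centrifugation and dialysis and register on a refractive index detector. However, both strains and the dextran receive the same amount, so an enzyme peak should appear in all of them. Carryover from whey should likewise be broadly shared, and most whey protein would be digested and dialysed away. Neither readily explains a substantial peak consistently confined to one strain.

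Cleavage is the other concern. A pH of 7.5 at 37 °C causes negligible chemical hydrolysis of ordinary glycosidic bonds, but pronase is a crude mixture, and a contaminating glycosidase could attack one polymer while sparing the other and the dextran. Reaching 50 kDa from 600 kDa requires about eleven cuts per chain. Random cutting on that scale would shift and broaden the large peak and fill the region between the two. A retained 600 kDa peak beside a distinct 50 kDa peak fits that poorly. Selective release of protein-linked chains is conceivable, but nothing given points to such a structure.

The likeliest explanation is a real strain difference: one strain yields a single high-mass population, while the other yields both high-mass and low-mass populations, as S. thermophilus strains can. These could be two different polysaccharides or one repeating unit at two chain lengths, arising from different chain-length control or processing in the culture. Collecting the peaks and comparing their sugar composition and NMR spectra would distinguish those possibilities, while an aliquot run without pronase would confirm that both precede digestion. The masses should be reported as approximately 600 and 50 kDa in pullulan equivalents.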